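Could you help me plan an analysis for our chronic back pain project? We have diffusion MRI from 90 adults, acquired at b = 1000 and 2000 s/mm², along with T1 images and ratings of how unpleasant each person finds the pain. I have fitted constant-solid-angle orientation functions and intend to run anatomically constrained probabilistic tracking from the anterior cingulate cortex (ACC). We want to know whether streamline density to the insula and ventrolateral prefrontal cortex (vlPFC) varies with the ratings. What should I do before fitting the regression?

In deep frontal white matter, fibers leaving the ACC laterally produce a weak signal that is consistent across people, while the cingulum, forceps minor and anterior thalamic radiation dominate the orientation distributions. Streamlines get diverted along these anterior–posterior bundles, even with probabilistic, anatomically constrained tracking. Your regression could therefore be fitted largely to false zeros.

Track once without changes. Look for streamlines crossing to the vlPFC and turning backward through the extreme capsule to the insula. If they appear reliably, proceed. If they are scarce and the intervening orientations run mainly front to back, reweight as follows.

1. On a template, take the coronal slice at the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square above it, extend that equally forward and backward into a cube, and keep the white matter.
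2. Align participants so that voxels and orientations correspond. Exclude poorly aligned tissue, such as the gray–white boundary.
3. Sample amplitudes F along a few hundred shared directions, and compute the across-participant standard deviation for every voxel v and direction d.
4. Within the region in each native space, calculate F′(v,d) = F(v,d) / SD(v,d). This is the essential step, because it favors weak but consistent orientations.
5. As sensible but untested safeguards, floor near-zero deviations and restore each voxel's total amplitude. Refit spherical harmonics if you use MRtrix.
6. Track again with identical settings, using probabilistic runs for densities and deterministic runs to inspect routes.

Confirm that probability shifts toward medial–lateral directions and that routes match macaque tracing. Gains should concentrate in the insula and vlPFC, possibly with some dorsolateral increase. Uniform gains suggest mere flattening.

The evidence is limited, lacks human ground truth and does not cover multi-tissue deconvolution. Check stability across floors and cohort halves, and report the pain association with and without correction.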